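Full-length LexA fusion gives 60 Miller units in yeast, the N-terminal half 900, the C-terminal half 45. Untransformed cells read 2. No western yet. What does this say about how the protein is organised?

The N-terminal half very likely contains an activation domain, and the C-terminal half may restrain it, since removing that half raises activity 15-fold. The restraint is only a hypothesis for now, because the full-length fusion could simply be less abundant.

The C-terminal half's 45 units don't yet show activation. Untransformed cells are the wrong baseline, so run LexA alone with the same reporter. If that also reads around 40 to 60, neither the C-terminal half nor the full protein is measurably active.

Do an anti-LexA western alongside, using three or more independent transformants per construct:

- If full length is scarce or degraded, expression could explain the gap, perhaps through a degron in the C-terminal half.
- If levels are similar, inhibition becomes the best explanation, although poorer nuclear entry or DNA binding would look the same.
- If the C-terminal fusion is missing, its low reading tells you nothing about its function.

To test inhibition, trim the full protein from its C terminus in steps of about 50 residues, between predicted domains, and see where activity jumps. Then attach that region to LexA-VP16. Reduced activity at similar protein levels suggests a portable inhibitory domain, whereas no effect favours specific masking of its own N terminus. Use a shorter incubation for the strongest samples to keep the assay linear.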